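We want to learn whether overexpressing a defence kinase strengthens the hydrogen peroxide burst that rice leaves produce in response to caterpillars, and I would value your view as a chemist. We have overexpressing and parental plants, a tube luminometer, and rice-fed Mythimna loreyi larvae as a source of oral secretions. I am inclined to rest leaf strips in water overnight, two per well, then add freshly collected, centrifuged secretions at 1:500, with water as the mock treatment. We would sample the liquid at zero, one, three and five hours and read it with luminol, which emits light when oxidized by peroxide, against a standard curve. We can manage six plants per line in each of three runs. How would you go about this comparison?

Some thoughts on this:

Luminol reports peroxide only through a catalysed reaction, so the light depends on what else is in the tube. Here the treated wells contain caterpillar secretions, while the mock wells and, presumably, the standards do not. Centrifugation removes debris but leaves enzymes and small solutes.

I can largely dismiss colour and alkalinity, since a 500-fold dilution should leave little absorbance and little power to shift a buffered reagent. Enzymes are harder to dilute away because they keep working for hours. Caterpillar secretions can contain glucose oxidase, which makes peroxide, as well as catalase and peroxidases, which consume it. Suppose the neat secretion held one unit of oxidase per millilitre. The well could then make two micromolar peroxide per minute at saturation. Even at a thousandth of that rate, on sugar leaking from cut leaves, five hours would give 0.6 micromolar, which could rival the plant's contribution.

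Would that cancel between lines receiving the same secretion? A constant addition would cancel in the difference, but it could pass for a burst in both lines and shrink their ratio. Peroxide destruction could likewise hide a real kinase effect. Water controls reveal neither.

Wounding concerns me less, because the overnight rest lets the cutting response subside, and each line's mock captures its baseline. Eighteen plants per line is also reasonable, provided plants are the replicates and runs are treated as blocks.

I still have not accounted for the small solutes. Digested rice could supply compounds that quench the luminol reaction itself. A peroxide spike would expose that, but no correction could restore a burst whose light has vanished, so the interfering material would have to be removed. Whether enzymes or small solutes dominate, and which fraction holds the elicitors, are things only experiments on these secretions can reveal. Suppression is the measured outcome, even at 1:500, and it can erase the apparent response. Dialysis eases it and leaves active elicitors behind.

I would therefore run your comparison using the fraction retained by a 3.5 kDa dialysis membrane, applied at 1:100 and followed for the full five hours. Include tissue-free wells with and without 2 µM peroxide to confirm good recovery and catch any generation by retained enzymes. The method has a narrow evidence base, but if those wells behave, I would be reasonably sure of a kinase effect measured against this high-molecular-weight fraction.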